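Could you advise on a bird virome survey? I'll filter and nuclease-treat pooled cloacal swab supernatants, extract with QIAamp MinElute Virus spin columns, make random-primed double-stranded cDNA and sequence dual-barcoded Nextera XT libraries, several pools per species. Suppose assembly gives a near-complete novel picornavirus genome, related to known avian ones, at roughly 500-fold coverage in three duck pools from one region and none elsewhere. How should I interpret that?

Filtration and nuclease treatment enrich for capsid-protected genomes, and random priming then copies whatever is present, including traces from reagents and silica columns. Such contaminants tend to appear across libraries sharing the same kit, regardless of species, and are usually unrelated to bird viruses. Yours is a near-complete, deeply covered relative of avian picornaviruses confined to one host and region, which fits a reagent source very poorly. Barcode misassignment or minor handling carryover would typically give one strong pool and faint copies in others, so it would not explain three at roughly 500-fold.

I would interpret this as a real, novel picornavirus shed by ducks in that region, with ducks the probable host given its relatives. Report the genome organisation, polymerase and capsid phylogenies, and amino acid identities to the nearest known viruses to establish how distinct it is. The finding does not show that it causes disease or is absent from other regions, and estimating prevalence would take RT-PCR on the individual swabs.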